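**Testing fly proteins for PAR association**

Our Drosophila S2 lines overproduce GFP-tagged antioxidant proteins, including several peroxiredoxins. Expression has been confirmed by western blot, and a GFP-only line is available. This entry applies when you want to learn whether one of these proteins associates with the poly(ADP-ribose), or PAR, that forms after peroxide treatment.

1. Before immunoprecipitating, compare total PAR in fusion and GFP-only cells, with and without peroxide, under PARG inhibition. Excess human CHD6 suppresses PAR production, and these proteins might too.
2. If induction collapses, skip co-immunoprecipitation, because missing polymer looks like failed binding.
3. Instead, incubate extract with biotin-PAR on streptavidin beads for two hours at 4°C, wash, and blot for GFP. This makes the ligand supply independent of the cells.
4. Include biotin-only beads and GFP alone to reveal sticking, and a known binder to make negatives interpretable.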